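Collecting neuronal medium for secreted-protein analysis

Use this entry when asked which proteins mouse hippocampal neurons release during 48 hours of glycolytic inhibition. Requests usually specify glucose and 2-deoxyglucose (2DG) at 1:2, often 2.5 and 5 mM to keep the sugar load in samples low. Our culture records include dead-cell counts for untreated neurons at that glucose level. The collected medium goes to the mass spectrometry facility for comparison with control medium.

A rushed collection could report proteins leaking from dead neurons as regulated secretion. Reducing both sugars proportionally can increase death despite lowering the inhibitor dose.

1. Test 10, 5 and 2.5 mM glucose alone for 48 hours. This reveals harm from low glucose but cannot establish safety with 2DG.
2. Test glucose/2DG at 10/20, 5/10 and 2.5/5 mM, because absolute concentration matters. Expect the best survival at 10/20 mM.
3. Match each with equal glucose plus mannitol replacing 2DG, to control for osmolarity.
4. Compare propidium iodide-positive nuclei as a fraction of Hoechst-positive nuclei across independent preparations, since background death varies.
5. Choose a mixture without excess death through 72 hours, to leave a margin. If cells die, try more glucose, since dilution can worsen survival.
6. Confirm lower NADH/NAD+ after about two hours in that mixture before collecting samples, because survival says nothing about inhibition.
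7. Recheck after changing collection volume, density, glia or alternative fuels. Evidence for any threshold is slight, and small volumes lose glucose sooner.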